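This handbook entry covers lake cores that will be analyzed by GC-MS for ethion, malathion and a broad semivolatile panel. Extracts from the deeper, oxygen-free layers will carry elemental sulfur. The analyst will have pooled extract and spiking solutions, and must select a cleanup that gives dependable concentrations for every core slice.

Try coarse copper granules first, despite EPA's pesticide warning about copper powder.

1. Activate them with concentrated hydrochloric acid to strip oxide, then rinse three times each with water, methanol and dichloromethane to remove residues.
2. Add portions until fresh copper stays bright, refrigerate overnight, and replenish if it darkens. In clean solvent, roughly 80–90% of both pesticides survives, and fewer semivolatiles recover poorly than with tetrabutylammonium sulfite.
3. Test spiked and unspiked core extract, because performance there is unestablished.
4. Keep copper if recovery is adequate and sulfur is gone. Otherwise, test sulfite and use the better cleanup.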